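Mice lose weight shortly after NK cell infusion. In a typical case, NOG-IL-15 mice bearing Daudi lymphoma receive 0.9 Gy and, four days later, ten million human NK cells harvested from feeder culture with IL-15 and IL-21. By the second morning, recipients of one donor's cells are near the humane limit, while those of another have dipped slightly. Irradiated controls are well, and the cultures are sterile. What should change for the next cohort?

Most people first deplete T cells more thoroughly or add washes. However, graft-versus-host disease comes later, and washed NK cells remain activated. That activation is the likely cause, and raised human IFN-γ in plasma supports the diagnosis.

Care for affected mice under your approved protocol. For the next batch, withdraw cytokines for the final two to four days. Wash the cells, resuspend about one million per mL in RPMI with 10% serum, and feed only with that medium. Begin with 48 hours, allowing extra cells for attrition. Look for reduced CD69 with preserved viability, CD16, NKp46 and NKG2D, then wash and inject the usual dose. In hosts making human IL-15, engraftment and antibody-dependent killing appear unharmed. Do not assume this for hosts without human cytokines.

Reliability across donors is unproven, so test each in a few irradiated mice. Daily weights should hold, IFN-γ should be low or absent, and human NK cells should persist at three weeks. Otherwise, move to a four-day rest or a different donor.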